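When can something disabled be counted as absent? The yeast proteasome's cap grips its core with three-residue tails. Clip one residue from the Rpt2 tail and the complex still withstands a challenge, possibly because the other two keep making contact. Only removing all three reveals that tail's contribution.

Similarly, a potent enzyme can stunt yeast with its gene switched off, and its "dead" mutant can do so when abundant. Probably the switch leaks and the mutant retains slight activity. In both cases, what passes for a removal may be only a reduction.

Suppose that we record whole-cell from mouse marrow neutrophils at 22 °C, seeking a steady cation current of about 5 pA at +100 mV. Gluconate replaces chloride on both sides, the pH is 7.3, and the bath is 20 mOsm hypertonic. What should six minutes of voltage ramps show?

Anion current has likewise been hindered with its machinery left in place, so some may survive. Hypertonicity corresponds to the gene switch, and gluconate to the clipped tail. In neutrophils, dialysis is known to activate the swelling-activated channel without swelling, and gluconate has about 0.16 times chloride's permeability. Expect outward current to climb over minutes, imitating a developing cation conductance.

To obtain the steady current, include 100 µM NPPB in the bath from the start, first testing its effect on the cation channel, and keep pipette ionic strength near 150 mM. Otherwise, use amphotericin perforated patch, in which the anion current stays essentially absent.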